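In broth cultures of Legionella pneumophila Lp02, levels of the Dot/Icm coupling protein DotL fall in stationary phase in a ΔicmS mutant but stay constant in wild type. This matters when you compare CyaA fusion export between these strains to learn whether an effector needs the IcmSW adaptors. With the usual post-exponential harvest, the strains differ in DotL as well as IcmS, even when growth phases match, so you risk calling an independent effector dependent.

Export of independent effectors appears to fall in stationary ΔicmS cells, though by how much is uncertain. The likely explanation is a shortage of DotL, probably through degradation by the ClpAP protease. Alternatively, effectors lacking adaptors could jam the apparatus, making DotL loss a symptom. An export control is therefore a better guide than a DotL blot alone.

Dot/Icm already works in late exponential phase. At that stage, ΔicmS cells export fusions to the independent effectors RalF, LnaB and LidA normally, but export SdeA, SidD and VipA fusions very poorly.

One workable schedule is to add IPTG in early exponential phase, induce for 2.5 hours and harvest in late exponential phase, judged from your own growth curve. Then infect differentiated U937 cells for 1 hour and measure cAMP.

Include RalF as an independent control and SdeA as a dependent control, and confirm that each fusion is equally abundant in both strains. Using a secretion-deficient strain as background, calculate:

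Relative export = (mutant cAMP − background) / (wild-type cAMP − background).

Expect RalF near one and SdeA far lower. If RalF falls short, check DotL levels, viability and the strain before classifying any effector.

The usual motile, post-exponential cultures remain right for infections and export assays in Lp02 with intact adaptors. If fusion levels match, an effector already exported at wild-type levels from stationary ΔicmS cells needs no retest, because reduced export cannot create false independence.

DotL loss is not established for ΔicmW mutants or other backgrounds, but harvesting early costs little with inducible fusions, so do it there too. For natively expressed effectors, first check that the protein is present that early.

Whenever you test an inducible fusion for adaptor dependence, induce early and harvest both strains in late exponential phase, before DotL declines.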